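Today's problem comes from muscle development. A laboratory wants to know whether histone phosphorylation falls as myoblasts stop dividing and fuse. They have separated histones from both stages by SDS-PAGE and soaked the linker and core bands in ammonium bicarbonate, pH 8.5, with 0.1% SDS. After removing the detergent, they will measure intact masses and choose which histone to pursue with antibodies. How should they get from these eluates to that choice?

Their choice depends on the cleanup. If they precipitate with acetone, as is customary, H1 may become undetectable, and a leading candidate is gone. The remaining histones can acquire satellites in steps of 98 Da, probably from acetone condensing in base. Phosphorylation adds 80 Da, but these extra peaks still split the signal and can pass for proteoforms. Neither chilling nor hurrying reliably stops them.

So they should use trichloroacetic acid, TCA, which retains H1. Drip in one-third volume of 100% (w/v) TCA to reach about 25%. Allow 30 minutes on ice, then spin cold for 10 minutes at 10,000 × g. Wash twice with ice-cold acetone, which should be safer now that the pellet is acidic. Air-dry, dissolve in water, and dry under vacuum. Only then add 50 mM ammonium acetate, pH 9.

Now they can compare the phosphorylated fraction of each histone between stages. Comparing amounts across families requires recovery correction, because TCA favors H1 over H4. The evidence here is limited, so they should first process a five-histone standard and confirm that H1 survives without new satellites.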